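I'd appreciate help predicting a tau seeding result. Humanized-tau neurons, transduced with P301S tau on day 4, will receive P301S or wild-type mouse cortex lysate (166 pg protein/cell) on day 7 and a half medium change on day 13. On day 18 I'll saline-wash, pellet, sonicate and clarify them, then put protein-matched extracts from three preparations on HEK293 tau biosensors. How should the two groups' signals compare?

Let's start with what tau biosensors were built around: recombinant fibrils and brain homogenates. The assay relies on aggregates that can template the reporter's repeat domain, are small enough to stay in the extract, and can reach the cytosol. Our neurons should supply such material. They express P301S tau, which matches the incoming seeds, and have eleven days to convert it. Sonication then fragments the aggregates, so a gentle clarification should leave plenty in suspension.

With brain samples, we also take for granted that the tissue made its own seeds. Here we added some, so could we just be recovering them? Our 166 pg per cell is roughly comparable to a neuron's own protein content, and a half medium change and saline wash won't remove bound or internalized material. If we retained roughly 1% of it, a sensitive biosensor could plausibly detect that. To dominate, though, this remnant would have to outweigh eleven days of templated growth in cells supplied with aggregation-prone tau. I'd expect new seeds to contribute more, although the split needs measuring. Either way, carryover pushes the comparison in the same direction.

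We should also ask whether P301S expression could generate seeds by itself and erase the difference. That would take extensive spontaneous aggregation within two weeks, which is unlikely in unseeded cultured neurons. Both groups share that background anyway.

So we expect clearly more biosensor signal from neurons given P301S lysate, with the wild-type lysate group at or near background in all three preparations, assuming the P301S donors were old enough to have tau pathology. If we also want to state how much of that signal is newly made, we can give the same lysate to tau-knockout neurons and process them identically to estimate the residual inoculum.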